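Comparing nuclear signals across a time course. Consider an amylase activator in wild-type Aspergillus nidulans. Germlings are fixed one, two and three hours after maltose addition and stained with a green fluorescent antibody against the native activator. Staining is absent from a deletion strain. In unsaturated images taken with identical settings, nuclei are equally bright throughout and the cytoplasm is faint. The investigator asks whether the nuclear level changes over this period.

Steady brightness can conceal protein loss when the signal comes from a GFP fusion. GFP may outlive its degraded partner and linger in nuclei, so such experiments need a time-matched Western blot separating fusion from free GFP.

Here the signal comes from an antibody applied to the native protein after fixation. No GFP is present to be left behind, and the usual analysis applies. Outline the nuclei, subtract the deletion-strain background, and compare mean intensities across independent cultures. If the values agree, report that the nuclear level detected by immunostaining remained steady.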